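An immunologist would naturally assume that a B cell binding a streptococcal capsule sugar has an antibody against it. Yet other B cells bind group B Streptococcus probes too, probably through receptors for the sugar's sialic acid. They pass the usual controls and swell the count.

Microbiologists meet something similar when typing Listeria by PCR. One band pattern is read as serotype 1/2b, but some strains of other serotypes have lost or gained marker genes and give identical bands. In both cases, a badge of identity has more wearers than anyone allowed for. Now try this one.

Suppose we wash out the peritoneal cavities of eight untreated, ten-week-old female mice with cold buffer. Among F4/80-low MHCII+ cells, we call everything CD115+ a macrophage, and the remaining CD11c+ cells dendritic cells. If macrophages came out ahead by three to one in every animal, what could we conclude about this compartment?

Notice that one marker decides each cell's identity, so any other lineage carrying it joins the total, however often you repeat the measurement. CD115 is our band pattern, and the unexpected wearers are among the cells that also carry CD11c. That subset mixes monocyte-derived macrophages with apparent conventional dendritic cells. Each misplaced cell raises one count and lowers the other, so three to one overstates the macrophages' lead.

With the sugar probes you can block the unwanted binding. Here the CD115 is really on both populations, so, as with Listeria, you need independent identification. CD64 fails at this, and CD206 only partly succeeds. Stain the surface cold, fix, permeabilise and stain for RELMα, setting the threshold with an identically processed control lacking that antibody. In each mouse, count RELMα-positive CD115+ CD11c+ cells as macrophages, move the negative ones to the dendritic cells, and then recalculate your ratio.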